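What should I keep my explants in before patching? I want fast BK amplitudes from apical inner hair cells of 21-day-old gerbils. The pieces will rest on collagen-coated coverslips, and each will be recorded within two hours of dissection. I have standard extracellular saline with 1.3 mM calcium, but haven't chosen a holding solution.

Holding mature cells outside their native fluid can remove an input that keeps them mature. Millimolar calcium does this by closing resting transducer channels. Cultured gerbil cells stay recordable for eight days or more, but lose BK by about day 5 and regain an immature inward rectifier, about 100 pA by day 8. That is why long cultures benefit from 40 µM calcium.

The regression takes days, however, and you will finish in two hours. Yours is an acute preparation, the very reference against which cultures are judged. Use your standard saline, and measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV.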